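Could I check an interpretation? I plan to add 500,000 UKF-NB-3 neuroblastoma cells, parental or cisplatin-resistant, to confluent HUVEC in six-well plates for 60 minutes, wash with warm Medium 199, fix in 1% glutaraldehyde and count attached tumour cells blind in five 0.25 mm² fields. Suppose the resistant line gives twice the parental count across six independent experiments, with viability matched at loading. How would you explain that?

It helps to follow one tumour cell through the experiment. It is lifted from its flask, waits in suspension, settles onto the endothelium over part of the hour, and has the remaining time to form bonds that survive your wash. Glutaraldehyde then holds it where it is. At roughly 130 cells loaded per field, it has room to meet the endothelium directly.

Could resistant cells simply multiply more during that time? To double the count they would need a whole extra division within 60 minutes. With a doubling time of roughly a day, a population grows by about 3% in an hour, so even complete arrest of the parental line would explain almost nothing. Drug resistance offers little survival advantage either, since both lines start equally viable and spend only an hour on the monolayer.

The cell's state on arrival deserves a thought too. Detachment can trim surface receptors, and neuroblastoma cells can clump while waiting, then settle or wash off together. To produce your result, this would have to affect one line far more than the other in all six experiments. That is unlikely with the same gentle harvest and similar waiting times, and substantial clumping would be obvious as you counted. An hour is also short for major changes in phenotype, so the cells should still reflect the cultures they came from.

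I would read the result as you probably do: the resistant line adheres more effectively to HUVEC, leaving about twice as many wash-resistant cells at 60 minutes. The likeliest explanation is a change in surface adhesion molecules acquired during resistance selection, such as altered integrin activity or NCAM expression, which makes attachment faster or stronger. Surface staining and blocking antibodies would help identify the molecule, but the adhesion conclusion stands without them.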